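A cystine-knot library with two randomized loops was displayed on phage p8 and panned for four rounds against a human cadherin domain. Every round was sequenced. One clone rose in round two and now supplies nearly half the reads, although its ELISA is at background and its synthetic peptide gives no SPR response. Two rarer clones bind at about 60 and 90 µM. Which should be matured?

The usual rule demands a positive assay, which mistakes a detection limit for absence of binding.

Consider how each measurement arises. Monovalent occupancy is C/(C+Kd), so peptide at one-hundredth of its Kd occupies about 1% of sites. Panning adds avidity and compounds any recovery advantage every round. Undetectable binding can therefore produce dominance. Because starting Kd need not predict room for improvement, **mature the dominant clone alongside the 60 µM binder.**

Growth advantages also compound, and evidence for such rescues is thin, so test the clone. Titrate its phage and compete with a confirmed peptide. Inhibition suggests overlapping sites, while its absence leaves other sites possible.

Selection can also map what it enriched. Substitute NNK at each non-cysteine position individually, pan twice, and compare frequencies before (F0) and after (F1). Dividing each change by its maximum possible size gives (F1−F0)/(1−F0) for gains and (F1−F0)/F0 for losses. Drop the clone if recovery and preferences persist unchanged without target.

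Untouched loops were never optimized, so randomize each separately, fixing the original two. Retain p8 avidity until improved descendants give p3 ELISA signals above twice background.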